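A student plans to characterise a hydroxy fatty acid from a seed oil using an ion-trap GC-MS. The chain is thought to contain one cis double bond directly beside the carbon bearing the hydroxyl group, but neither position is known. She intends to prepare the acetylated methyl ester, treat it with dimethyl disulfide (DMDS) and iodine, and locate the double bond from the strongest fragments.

**1. Can she count on the usual bis(methylthio) adduct?**

No. Her derivative is an allylic acetate. Some trans monounsaturated acetates of this kind give mainly two isomeric mono(methylthio) thioethers after four days at room temperature. These identify only the three-carbon allylic unit, so the customary reading could misplace the bond or suggest two acids. Her cis chain needs checking.

**2. How should she check?**

She should leave about 1.4 mg in 0.1 mL DMDS and 0.025 mL ethereal iodine (60 mg/mL) for four days at room temperature, quench with 5% sodium thiosulfate, and inject a hexane extract without hydrolysis. For an eighteen-carbon chain, a dominant product of mass 448 is the bis adduct and can be read directly. Thioethers (342) or tris(methylthio) products (436) give only the unit.

**3. What would complete the assignment?**

She needs the oxygen position, because the double bond joins the unit's other two carbons. She should therefore reserve 3.0 mg, hydrogenate it over Adams' catalyst in ethanol for 10 hours at room temperature, and place the oxygen from the saturated acetoxy ester's spectrum.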